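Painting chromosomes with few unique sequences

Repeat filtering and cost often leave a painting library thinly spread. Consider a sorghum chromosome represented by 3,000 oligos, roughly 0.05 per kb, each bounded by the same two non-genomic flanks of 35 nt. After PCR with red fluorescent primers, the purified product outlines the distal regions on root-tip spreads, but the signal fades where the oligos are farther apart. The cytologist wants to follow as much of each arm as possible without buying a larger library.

The usual remedy is to add two labelled secondary oligos, one against each flank. Its flaw is that a PCR product has two strands, both of which bind the chromosome, and their flanks differ. Two secondaries serve only half of the four available sites.

Supply both flank sequences and both reverse complements instead. Mixing complementary oligos looks wasteful, and they can indeed pair in solution, but the full set still paints more brightly, particularly where oligos are scarce. Counting the primer dye, the average ceiling rises from three dyes per strand to five.

1. Take each flank sequence and remove the 2 nt bordering the genomic segment, so that the dye has room.
2. Order these two 33-mers and their two reverse complements, all carrying the primers' fluorophore at both ends. A library in another colour requires different flanks and its own set of four.
3. Combine the four as a 10 µM working solution.
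4. Amplify the library with labelled 20-nt flank primers and purify it on a column. There is no need for exonuclease treatment, since the double-stranded product used this way is about as bright as single-stranded preparations.
5. Add about 1 µL of probe and 1 µL of premix to a standard formamide, SSC and dextran sulfate mixture, for a total of 18–20 µL.
6. Denature probe and secondaries together, apply them to the denatured slide, and leave overnight at 37°C.
7. Wash in the normal way. No second hybridization is required.

The method has had little testing across species and preparations. Validate it by imaging slides with zero, two and four secondaries at identical exposure, expecting brightness to increase in that order. Assess the most thinly covered arm, and titrate the reagents against background. Dye counts are upper limits, and repetitive blocks containing no library oligos will stay dark.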